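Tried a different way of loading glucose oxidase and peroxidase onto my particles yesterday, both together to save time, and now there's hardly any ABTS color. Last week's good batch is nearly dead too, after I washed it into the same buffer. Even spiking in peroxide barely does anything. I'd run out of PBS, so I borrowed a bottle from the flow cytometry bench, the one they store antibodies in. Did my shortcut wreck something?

Your shortcut is probably fine. Antibody storage buffer often contains 0.02 to 0.1% sodium azide, which inhibits peroxidase. That would explain both the older batch failing and peroxide not helping.

Check the label or ask the owner. To confirm, test free peroxidase with ABTS and peroxide in the borrowed buffer and in fresh, azide-free PBS. Only the fresh PBS should turn strongly green.

Wash both batches three or four times into azide-free buffer, then test with peroxide and separately with glucose. Inhibition is largely reversible, but azide plus peroxide can permanently damage the enzyme, so use portions you haven't assayed.

If activity stays low, remake them in fresh PBS. You can still load both enzymes together, with a small batch made the old way for comparison.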